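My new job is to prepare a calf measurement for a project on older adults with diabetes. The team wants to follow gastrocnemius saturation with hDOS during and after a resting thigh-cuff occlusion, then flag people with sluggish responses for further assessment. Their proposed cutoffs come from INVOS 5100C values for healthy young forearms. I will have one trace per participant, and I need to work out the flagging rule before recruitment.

The device worries me first. On healthy young forearms, hDOS saturation drops about half as fast as it does on that INVOS, and recovers more slowly too. If that carries over, these cutoffs could flag perfectly ordinary responses. The gap isn't established in calves or in patients, so I should check for it here and can't simply halve the cutoffs.

My first choice is reference data from hDOS, with our probe geometry, on gastrocnemius. Even the hDOS figure of about 4 points per minute belongs to the brachioradialis, at 2.5 cm separation with about 4 mm of fat.

Without a match, I need a pilot. Once our clinician has approved the cuff procedure and screened the participants, I'll take a few healthy volunteers of similar age and mark one calf site. I'll start from the forearm recipe of 3 minutes at 50 mmHg above systolic, checking that the toe pulse disappears, since I can't assume that pressure suffices on a thigh. Fixed timing is a practical starting point, with no proven advantage over a saturation target.

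From each trace I'll take the first-minute slope, the minimum and the recovery rate. If I can borrow an INVOS, I'll repeat the test on the same muscle after 30 minutes. Any proposed reference value that misses ours by more than the scatter between volunteers gets replaced.

This would reveal a large mismatch without identifying its source. Scattering assumptions in the continuous-wave algorithm and dilution of the time-domain signal by skin and fat are both only candidate explanations. I'll record fat thickness anyway, as groups that differ in it may not compare fairly.

A few volunteers can't define a clinical cutoff. I'll take the forearm thresholds out of the draft, run the pilot, and build the flagging rule from a comparison group measured on our own setup.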